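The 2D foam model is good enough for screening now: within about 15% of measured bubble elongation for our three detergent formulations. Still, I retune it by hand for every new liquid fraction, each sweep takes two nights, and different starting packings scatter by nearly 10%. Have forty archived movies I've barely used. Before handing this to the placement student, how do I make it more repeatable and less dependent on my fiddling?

Replace the hand tuning with one scripted calibration against your archived movies.

- Extract elongation and liquid fraction identically from all forty. Fit on thirty and reserve ten spanning the formulations and liquid fractions.
- Make the tuned parameters smooth functions of liquid fraction, starting from your existing values.
- Average the same five saved, equilibrated packings throughout, cutting 10% scatter to about 4.5%. Check once with fresh packings.
- Run one batch of sweeps and interpolate, so new cases become lookups.

If the reserved movies agree within about 15%, freeze the code and settings. Otherwise, restrict it to the range that passes. Have the student reproduce one worked example unaided before you hand over, and settle close rankings by experiment.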